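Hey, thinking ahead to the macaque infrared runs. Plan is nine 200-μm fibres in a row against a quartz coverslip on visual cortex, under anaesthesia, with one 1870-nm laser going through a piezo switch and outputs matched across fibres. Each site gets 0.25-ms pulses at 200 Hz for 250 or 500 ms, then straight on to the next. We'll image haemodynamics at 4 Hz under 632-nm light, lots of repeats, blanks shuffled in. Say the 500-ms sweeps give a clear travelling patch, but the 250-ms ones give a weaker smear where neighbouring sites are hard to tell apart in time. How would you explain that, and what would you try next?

I start with what the camera sees. At 632 nm it mainly reports deoxyhaemoglobin, with some blood volume and scattering, and these responses rise and decay over seconds. Neighbouring sites will overlap heavily at either speed. At 500 ms their onsets are two frames apart, while at 250 ms they are only one frame apart. Each site also gets 50 pulses instead of 100, halving its energy, so I expect a weaker response.

Could the switch be eating the shorter trains? It would need to lose many tens of milliseconds per transition to matter. Piezo switches typically settle in milliseconds, costing perhaps a pulse or two, so I doubt it.

What would I see if no neurons responded? Water absorbs 1870-nm light, and local warming can alter vessels and reflectance, producing a travelling patch that blanks wouldn't exclude. That limits what imaging alone proves about neural activation, but a thermal signal would also weaken with fewer pulses, so it doesn't overturn the explanation for the difference.

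My reading is that the faster sweep delivers less drive per site and crowds slow haemodynamic responses together, with 4 Hz sampling adding to the difficulty. The neurons may still be activated in a clean sequence. Next I'd use 250-ms trains with 250-ms gaps, separating dose from spacing, then lengthen the gaps. I'd also record single-site responses and check whether their shifted sum reproduces the smear. Faster imaging should help only modestly, so to establish rapid neural sequencing I'd use electrophysiology, with electrodes kept out of the beam.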